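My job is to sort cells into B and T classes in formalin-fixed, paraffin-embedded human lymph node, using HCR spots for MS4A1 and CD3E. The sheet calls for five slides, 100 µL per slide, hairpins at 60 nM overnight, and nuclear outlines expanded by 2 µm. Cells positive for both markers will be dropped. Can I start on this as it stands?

Reading it through, I pause where the detection chemistry is left running for hours with far more material than the targets should need. Whatever goes unused remains available to make signal in the wrong places, and even a slow side reaction can matter by morning.

For me, that means spare hairpins, which can give nonspecific signal under these conditions, probably by adsorbing to the section or opening one another without an initiator. A B cell could acquire enough false CD3E spots to cross the threshold. I would then discard it as a double positive, and very likely blame crowded nuclei.

I could stop the reaction sooner, but real spots would fade against the autofluorescence. Better to tune the concentration first. Overnight at 6 nM reportedly cuts the nonspecific signal and still permits classification, although that is one group's experience. For five slides I'd need 1 µL of each of the four 3 µM hairpins plus 496 µL of buffer. Before the full run, I'll try 6, 20 and 60 nM on adjacent sections, with a no-probe control apiece. I'll take the lowest that still finds follicular B cells and paracortical T cells, and check that the markers rarely coincide.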